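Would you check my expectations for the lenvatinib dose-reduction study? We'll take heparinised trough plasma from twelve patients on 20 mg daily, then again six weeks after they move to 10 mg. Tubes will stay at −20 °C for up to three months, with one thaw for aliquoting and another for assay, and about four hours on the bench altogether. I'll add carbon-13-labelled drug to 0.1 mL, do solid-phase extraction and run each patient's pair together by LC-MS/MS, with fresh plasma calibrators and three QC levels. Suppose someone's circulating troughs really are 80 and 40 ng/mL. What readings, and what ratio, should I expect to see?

The lenvatinib in your plasma starts out mostly bound to protein. Extraction releases it, so you will measure total drug, and the question is whether any disappears along the way.

The unprotected stretch is before you add the internal standard, because neither it nor fresh calibrators can correct for drug lost during storage, thawing or bench time. The 20 mg sample will also be six weeks older than its partner, so storage loss would not cancel completely. However, lenvatinib is a stable molecule in plasma. Its amide and urea groups hydrolyse very slowly under these conditions, and its metabolism depends mainly on tissue enzymes such as CYP3A and aldehyde oxidase, which are essentially absent from the tube. To pull the ratio from 2 to 1.7, the older sample would need to lose an extra 15% in those six frozen weeks, which is unlikely. Two thaws and four hours on the bench are also mild, and any loss should be smaller than ordinary assay variation.

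Next, some drug will stay on the cartridge or leave in the washes, and co-extracted material may suppress ionisation. Once mixed into the plasma, the carbon-13 standard shares those losses and co-elutes with the drug, so the area ratio is preserved even if recovery or suppression differs between samples. Signal would have to fall close to the quantification limit to matter, and 0.1 mL contains 8 or 4 ng, which is ample for LC-MS/MS. Running each pair together also removes between-run calibration differences.

You should expect readings close to 80 and 40 ng/mL, a ratio of about 2:1, with the reduced-dose trough half the original. Allowing roughly 5 to 10% for analytical variation, values around 72 to 88 and 36 to 44 ng/mL, and ratios of roughly 1.8 to 2.2, would be unremarkable. Your handling plan can stand as it is.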